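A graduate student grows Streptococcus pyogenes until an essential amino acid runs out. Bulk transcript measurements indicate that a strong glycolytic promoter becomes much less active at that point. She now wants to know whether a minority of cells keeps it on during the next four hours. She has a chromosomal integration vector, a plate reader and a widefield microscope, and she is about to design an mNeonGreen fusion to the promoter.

**1. Which reporter should she build, and why?**

She should encode codon-optimized mNeonGreen, then the full S. pyogenes ssrA degradation tag with its last three residues changed to LDD, then a stop. Untagged protein fades too slowly to show shutdown clearly. Habit from E. coli suggests the ASV ending, but at single copy it leaves these cells almost invisible, and the native tag is undetectable. Estimating brightness as 1/(growth rate + decay rate) badly understates this penalty, for unknown reasons. LDD, despite its reputation for stability, loses about half its signal in three hours while keeping cells visible.

**2. How should she validate it?**

She should make untagged and promoterless controls at the same integration site, because location affects expression. She should use RPMI-based defined medium for its low autofluorescence and begin imaging with a 100× objective and roughly 300 ms exposures. Growing cells must clearly exceed the promoterless control.

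After confirming susceptibility, she should add 100 µg/mL spectinomycin to an exponential culture, alongside a water control. Background-subtracted fluorescence gives k = −ln(F(t)/F(0))/t, and the half-life is ln(2)/k. Her own calibration matters because the guidance comes from one strain, promoter and fluorophore, with brightness judged qualitatively.

**3. How should she sample and interpret the starving culture?**

She should image during growth, at arrest and hourly afterward. If synthesis stops completely and decay stays exponential at the expected rate, cells should lose about a fifth of their signal by one hour, half by three and 60% by four. Silent cells will therefore dim without going dark.

Decay during starvation may differ, so she should repeat the translation block at arrest and compare single-cell distributions. A bright group found only without the drug supports continued expression. One that persists in both samples may simply hold old protein. She cannot resolve timing differences of minutes.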